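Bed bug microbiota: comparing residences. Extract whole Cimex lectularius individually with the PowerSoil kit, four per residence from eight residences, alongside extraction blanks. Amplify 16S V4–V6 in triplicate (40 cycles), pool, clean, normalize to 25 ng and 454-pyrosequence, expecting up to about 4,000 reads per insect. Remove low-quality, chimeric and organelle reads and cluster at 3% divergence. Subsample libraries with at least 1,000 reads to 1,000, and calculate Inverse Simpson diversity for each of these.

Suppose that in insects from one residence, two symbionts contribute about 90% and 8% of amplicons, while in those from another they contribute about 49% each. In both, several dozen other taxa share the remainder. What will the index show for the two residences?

Inverse Simpson is one divided by the sum of the squared proportions, so your two symbionts will almost entirely determine it. For the first residence, that sum is 0.81 plus 0.0064, or about 0.816. For the second, it is twice 0.2401, or about 0.480. The remaining 2% can add at most 0.0004, and adds far less when divided among dozens of taxa.

The residences could differ in sequencing depth, with shallower libraries missing more rare taxa. However, you subsample them all to 1,000 reads, and even losing every rare taxon would lower either index by only about 4%. Sampling noise at that depth is roughly 0.02 to 0.03 per insect, against a gap of nearly 0.9, so depth cannot create or hide this contrast.

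Differences in 16S copy number or amplification efficiency need not cancel between residences, because their effect on the index depends on the starting mixture. That would matter if you translated the result into cell proportions, but your figures are already amplicon shares, so the prediction is unaffected.

You should see about 1.2 for the first residence and about 2.1 for the second. The second is more diverse by this index because it has two equally abundant symbionts, whereas the first is dominated by one. Describe this as a difference in the evenness of the dominant symbionts, since it does not indicate that either residence's insects carry more bacterial taxa.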